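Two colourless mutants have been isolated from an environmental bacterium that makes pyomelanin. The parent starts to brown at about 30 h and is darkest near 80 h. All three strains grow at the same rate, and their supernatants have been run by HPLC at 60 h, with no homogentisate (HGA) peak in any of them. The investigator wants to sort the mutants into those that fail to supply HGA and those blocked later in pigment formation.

Sorting the mutants requires a sample in which the parent shows HGA. A simple model tells us when to take it.

Let H be free HGA, supplied at rate p and oxidized with rate constant k. Let I be the intermediates, which become pigment M with rate constant m. Then:

dH/dt = p − kH

dI/dt = kH − mI

dM/dt = mI

If oxidation is fast, H is approximately p/k and collapses when supply slows. If polymerization is slower, I persists and M keeps rising. Active darkening therefore does not imply that HGA remains, and a blank at 60 h cannot show that a strain never made it.

Colour lags behind H, so sample all three strains when the parent first browns, near 30 h. The mechanism is only probable and the timing thinly documented, so also sample near 22 and 38 h. Acidify cell-free supernatants with 100 µL of glacial acetic acid per mL, recentrifuge and freeze until HPLC at 290 nm.

Once the parent is positive, a mutant lacking HGA throughout points to failed supply, while one containing HGA points to a later block.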